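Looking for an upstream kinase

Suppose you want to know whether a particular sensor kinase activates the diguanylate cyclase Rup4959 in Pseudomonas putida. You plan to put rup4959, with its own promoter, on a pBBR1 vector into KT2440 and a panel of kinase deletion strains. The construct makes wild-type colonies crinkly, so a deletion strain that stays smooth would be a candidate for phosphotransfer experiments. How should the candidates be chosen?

Smoothness alone cannot distinguish an unactivated cyclase from a broken one, since one disabling codon change in rup4959 abolishes crinkling. Moreover, certain pBBR1 constructs of this gene are reported to emerge rearranged from electroporation into P. putida, while conjugation leaves them intact. Whether those altered forms give smooth colonies has not been established, so examine each candidate directly.

Deliver a mobilizable construct by triparental mating with an E. coli donor and a pRK600 helper. Select with the plasmid's antibiotic, adding nitrofurantoin at 100 µg/mL to remove E. coli.

Extract plasmid from every smooth candidate and sequence it. A digest beside the original stock is an alternative, but can overlook small lesions. Next, grow the strain without selection, find an antibiotic-sensitive colony, and confirm by extraction that the plasmid is gone. Mate in a fresh copy, streak 50 or more exconjugants on selective LB agar, and read them after 48 hours at 30°C. Occasional mutants yield two clone types, which a single streak would hide.

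Advance a kinase to phosphotransfer assays when its deletion stays smooth with fresh, intact plasmid and restoring the kinase gene restores crinkling.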